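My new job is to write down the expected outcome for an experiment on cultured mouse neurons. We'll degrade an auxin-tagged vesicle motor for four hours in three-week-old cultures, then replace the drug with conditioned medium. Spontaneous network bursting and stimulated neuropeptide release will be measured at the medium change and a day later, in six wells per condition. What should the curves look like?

My first sketch was a dip at four hours and a climb afterwards. But that assumes two distant effects will keep time with the drug. When a protein supplies a process, the process may continue on what it has already received. If the protein is rebuilt slowly, the shortfall could become visible only after the drug has gone.

Here the terminals might hold enough vesicles to release peptide normally at four hours, then run short before transport resumes. Bursting could follow quite another course. I would be tempted to call release independent of the motor, and put its later fall down to the medium change. I know that after kinesin-1 depletion in worms, one behaviour can fail as another recovers, but stored cargo is only a proposed explanation there, and these cultures may differ.

I'll therefore write that each readout may lag by its own interval and that depletion may persist after washout, so either could worsen on the second day. To firm that up, I'll map both onsets under continuous auxin from 1 to 24 hours, longer if needed, using separate wells tested at the same culture age. I'll blot for the motor and assay both functions at 0, 24 and 48 hours after the pulse, with matched medium changes in controls. If the motor stays low for longer than a readout takes to respond, I'll draw that curve with a possible dip after washout.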